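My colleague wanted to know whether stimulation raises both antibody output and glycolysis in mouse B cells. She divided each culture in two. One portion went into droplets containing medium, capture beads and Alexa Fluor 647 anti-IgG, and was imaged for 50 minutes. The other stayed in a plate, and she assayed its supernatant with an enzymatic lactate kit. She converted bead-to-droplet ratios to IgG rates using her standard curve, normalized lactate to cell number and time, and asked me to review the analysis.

The lactate kit touched only supernatant from the plate, so it never shared a droplet with live cells and the dye. That settles the one special concern these reagents raise. When B cells are enclosed with both an enzymatic lactate mix and Alexa Fluor 647, many can destroy the fluorescence, leaving their IgG unmeasurable and the remaining sample biased. Without the mix, the signal in occupied droplets stays essentially stable.

Her usual analysis is therefore appropriate. Each bead-to-droplet ratio is converted to concentration with the standard curve, and the concentration change per unit time is multiplied by droplet volume to give a secretion rate. The ordinary checks still apply: droplets should hold one cell, readings should lie within the calibrated range, and empty droplets should set the detection threshold. For lactate, she should subtract the medium blank before normalizing.

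I told her to go ahead without additional runs or exclusions. Her report can compare both readouts between cultures, noting that lactate is a population average while IgG is resolved by cell.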